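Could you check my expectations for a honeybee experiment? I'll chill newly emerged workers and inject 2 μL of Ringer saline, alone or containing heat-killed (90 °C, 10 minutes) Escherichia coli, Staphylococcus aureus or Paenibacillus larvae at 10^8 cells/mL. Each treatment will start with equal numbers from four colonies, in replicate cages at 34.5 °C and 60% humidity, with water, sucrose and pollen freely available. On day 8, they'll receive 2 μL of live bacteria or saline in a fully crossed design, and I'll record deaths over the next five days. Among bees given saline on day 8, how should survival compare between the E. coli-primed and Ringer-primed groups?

Each primed bee receives about 200,000 E. coli cells, which your heating should reliably kill. Their peptidoglycan survives and triggers antimicrobial peptide production, while haemocytes and enzymes clear the debris. Nothing in that dose can multiply, so what remains by day 8 is mainly some residual immune activity and its cost. That cost could shorten life in starved bees, but with sucrose and pollen freely available, it is unlikely to cause many deaths in a five-day window. Both groups also share the chilling and two injection wounds.

The bees that never reach your final count are those dying before day 8. If priming removed the frailer ones, the survivors could look misleadingly robust. That would require substantial excess early mortality, which is unlikely from this dose of dead cells. Most early losses should come from handling and affect both groups alike. Record those losses, and calculate subsequent survival from the number alive at the second injection.

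I would expect similar, fairly high survival in the E. coli-primed and Ringer-primed bees given saline, with a few deaths from injection and caging in each. Any protective effect of priming should appear in the groups given live bacteria.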